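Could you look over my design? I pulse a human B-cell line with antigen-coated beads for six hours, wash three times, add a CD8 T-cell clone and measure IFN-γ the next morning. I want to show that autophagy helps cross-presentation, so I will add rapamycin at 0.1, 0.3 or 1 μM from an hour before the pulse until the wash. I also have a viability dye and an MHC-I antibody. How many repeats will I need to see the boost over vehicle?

Plan for a decrease. Rapamycin induces autophagy, but treated B-cell lines can elicit less IFN-γ even after thorough washing. This can happen with minimal peptide, which needs no processing, while viability, uptake and MHC-I look normal. Beads alone therefore cannot answer your question.

1. Add a minimal-peptide arm at every dose and with vehicle, in each line you use. This is the essential change. Titrate beads and peptide to similar responses below the plateau, since excess peptide can conceal suppression.

2. Within each experiment, calculate R = IFN-γ with drug / IFN-γ with vehicle for each antigen. Then take D = ln(R for beads) − ln(R for peptide), and test D against zero across experiments. Two lowered ratios with D near zero suggest general suppression. The subtraction assumes that such suppression scales both arms equally.

3. Get your repeat number from a pilot. You need about 8(s/d)² + 2 independent experiments for 80% power at two-sided α = 0.05, where d is the log effect sought and s is its standard deviation across experiments. Use ln(R) for the net drop and D for a processing claim.

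4. Look for carryover by transferring supernatant from washed, treated cells to T cells stimulated by untreated, peptide-loaded cells.

5. Confirm with a second perturbation, measuring labelled-bead uptake and surface MHC-I every time. Starvation can raise uptake. Chloroquine, cathepsin S inhibition and 3-methyladenine can depress peptide responses, and a null result after partial ATG5 knockdown tells you little.

Credit processing only with an effect that differs from the peptide arm and that uptake cannot explain. The evidence for the decrease comes from one laboratory and one epitope, so let your pilot check the direction. Whether it reflects carryover or weakened stimulatory function is untested, and autophagy's role remains open.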